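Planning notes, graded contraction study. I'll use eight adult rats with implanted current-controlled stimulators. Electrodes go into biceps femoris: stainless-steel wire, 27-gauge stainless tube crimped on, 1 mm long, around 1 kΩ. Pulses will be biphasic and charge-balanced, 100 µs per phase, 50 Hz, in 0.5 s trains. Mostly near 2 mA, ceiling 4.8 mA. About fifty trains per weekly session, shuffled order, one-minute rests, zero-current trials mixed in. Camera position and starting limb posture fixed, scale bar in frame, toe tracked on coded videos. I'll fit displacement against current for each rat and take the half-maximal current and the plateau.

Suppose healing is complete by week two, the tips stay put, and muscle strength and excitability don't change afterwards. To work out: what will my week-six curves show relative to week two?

With tip position and excitability fixed, recruitment depends on delivered current. The stimulator compensates for modest impedance changes, and at 1 kΩ the resistive load needs only about 2 V typically and 4.8 V at the ceiling.

Could the small steel contacts corrode or injure tissue enough to shift the curves? A 27-gauge tube is about 0.41 mm across, giving roughly 0.013 cm² of outer surface. Each phase delivers 0.2 µC at 2 mA and 0.48 µC at maximum, or roughly 15 and 37 µC/cm². The usual setting is well below the approximate 40–50 µC/cm² limit for stainless steel, and the ceiling only approaches it. Pulses are balanced, and stimulation totals just 25 seconds a week, so meaningful damage is unlikely. One-minute rests and shuffled order should keep fatigue from shaping the fits.

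My week-six curves should therefore essentially overlap those from week two. Each rat should show the same graded rise, with half-maximal current and plateau displacement unchanged within session-to-session scatter, and no evoked movement at zero current.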